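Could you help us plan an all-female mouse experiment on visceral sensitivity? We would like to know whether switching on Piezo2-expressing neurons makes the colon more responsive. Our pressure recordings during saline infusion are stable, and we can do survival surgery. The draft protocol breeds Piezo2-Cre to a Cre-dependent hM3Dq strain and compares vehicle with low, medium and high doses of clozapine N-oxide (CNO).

Replace the breeding scheme first. Females from that cross struggle to breathe or die at doses males withstand. Going lower or switching to intrathecal injection has not produced a workable range, so target only colon-projecting neurons.

1. Use Piezo2-Cre mice without transgenic hM3Dq, and add males as positive controls.
2. Combine about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Inject four muscle-wall sites spanning 1 cm of colon, about 3 cm from the anus.
3. After two months, take baselines and administer 2 mg/kg CNO intraperitoneally, observing respiration throughout.
4. Measure again within one to two hours, refining the interval in a pilot.
5. Check that T13–L2 and L6 ganglia contain mCherry and L4 does not.
6. Report the sexes separately and test their interaction with treatment.

Your females may show no hypersensitivity even when everything works. Responsive males and verified labeling make that outcome interpretable, and it would not alone justify a higher dose. This advice has a narrow evidence base, so size your groups to detect modest changes.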